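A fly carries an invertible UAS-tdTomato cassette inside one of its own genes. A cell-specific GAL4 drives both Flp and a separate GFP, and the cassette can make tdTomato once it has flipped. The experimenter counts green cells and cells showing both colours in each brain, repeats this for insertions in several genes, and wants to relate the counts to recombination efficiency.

A green cell turns red only if the cassette inverts and its reporter is then expressed. Therefore:

Double-positive cells / GFP cells = P(inversion) × P(detectable expression given inversion).

Equating redness with inversion assumes that the last factor is one. It may approach zero where the host gene is silent, as with Gad1 in cholinergic neurons, although this explanation remains unproven. The ratio is thus a lower bound. Predict each locus and cell pairing from host expression, and cross dark alleles to nSyb-GAL4 with UAS-Flp before rejecting them. Labelling elsewhere shows that the allele works.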